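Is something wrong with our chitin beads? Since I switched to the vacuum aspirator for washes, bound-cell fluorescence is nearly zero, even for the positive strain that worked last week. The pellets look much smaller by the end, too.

The beads are probably fine, and you're most likely sucking them up. Chitin beads form a loose pellet that an aspirator easily lifts, which explains both the shrinking pellets and the lost signal.

Go back to washing by hand:

1. Let the beads settle for two to three minutes, or use a rack if they're magnetic. Avoid spinning, which also pellets unbound cells.
2. Pipette from the surface downwards, leaving 50 to 100 µL above the bed. Add an extra wash to offset the carryover.
3. Run fresh buffer down the wall and mix by gentle inversion.

To confirm, split one positive-strain binding reaction and wash half each way. Mark the starting bed height on both tubes, then compare the final beds and look at a drop of each under the fluorescence microscope.

Fewer beads that are still well coated means simple bead loss. If the aspirated beads are also bare, you're probably stripping cells by drawing the bed dry, and hand washing fixes that too. Only if both halves are bare would I induce a fresh culture, check expression and try another aliquot of beads.

If you need the aspirator for throughput, turn the vacuum down and fit a gel-loading tip, with a tape stop to keep it well above the pellet.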